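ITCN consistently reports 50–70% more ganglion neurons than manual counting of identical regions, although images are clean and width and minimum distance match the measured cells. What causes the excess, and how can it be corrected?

The likeliest cause is a detection threshold of 0.0, low enough to count background texture as cells. ITCN has two versions, and the ImageJ website's appears to be fixed at 0.0. If yours has no threshold field, install the UC Santa Barbara version. Start at 0.1, then inspect any remaining extra markers:

- Markers on background or fibres call for a higher threshold. Also check that "Detect Dark Peaks" is off for bright cells.
- Several markers per neuron indicate splitting. Blur lightly or raise the minimum distance to about three quarters of a soma diameter.
- Markers on glial nuclei may disappear with a higher threshold, but often need a neuronal label such as HuD.

Tune against about five manually counted regions, then validate on fresh ones from every experimental group, aiming for agreement within about 10%. If that fails, count a systematic sample manually and blind. Multiplying existing counts by your own ratio of manual to automated totals gives only a rough overall mean, because the error can vary with region and neuron density.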